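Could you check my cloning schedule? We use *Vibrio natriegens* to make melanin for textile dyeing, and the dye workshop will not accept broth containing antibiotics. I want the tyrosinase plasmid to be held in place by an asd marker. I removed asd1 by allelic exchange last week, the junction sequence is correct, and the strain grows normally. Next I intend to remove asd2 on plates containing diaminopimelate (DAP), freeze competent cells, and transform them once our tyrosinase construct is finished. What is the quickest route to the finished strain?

Deleting on DAP plates and transforming afterwards is routine in *E. coli*, but in *V. natriegens* it will probably leave you with no double mutant. Added DAP does not appear to replace what these cells make for their walls, possibly because they import it poorly. Your first deletion was easy because Asd2 was still working. Richer plates or another editing method are unlikely to help, so change the order and supply asd on a plasmid first.

1. Confirm that asd2 is the only remaining source of Asd activity in your strain.
2. Since the tyrosinase construct is unfinished, put constitutively expressed asd1 on a curable helper. This gene supports growth alone. Choose an origin and temporary marker compatible with your editing plasmid.
3. Check that the helper lacks the asd2 homology arms, and the guide target if you use CRISPR. Transform it into your single mutant before touching asd2.
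4. Delete asd2 on ordinary salt-supplemented medium, selecting for the helper and the editing construct. You should not need DAP. Alongside, edit an empty-vector strain on DAP plates. Deletions that appear only with the helper point to failed chemical rescue rather than faulty editing.
5. Identify mutants by PCR from outside the arms, sequence the products, and confirm that no chromosomal asd remains. Do not screen for DAP dependence, which the helper will mask.
6. Make sure the editing plasmid is gone. Introduce a compatible tyrosinase plasmid carrying asd1, and only then cure the helper.
7. Withdraw antibiotics and measure plasmid retention over as many generations as a dye batch requires.

The warning rests on failed constructions in one strain background. Uptake has not been measured, and this workaround is standard essential-gene practice rather than a proven protocol for this deletion, so keep the control in step 4.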